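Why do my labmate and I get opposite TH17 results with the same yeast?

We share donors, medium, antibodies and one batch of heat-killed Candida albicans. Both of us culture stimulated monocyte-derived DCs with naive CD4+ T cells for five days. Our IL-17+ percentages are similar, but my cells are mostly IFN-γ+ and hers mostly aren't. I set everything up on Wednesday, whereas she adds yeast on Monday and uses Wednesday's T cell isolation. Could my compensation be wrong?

Look at the calendar first. Her DCs have two days with the yeast before meeting T cells, while yours have hours at most. That can reverse the phenotype. Fungal sensing through dectin-1 gradually raises integrin αvβ8, which works with MMP14 to free active TGF-β. Her T cells probably encounter it immediately and keep IFN-γ low. Yours start without it, which no adjustment on the cytometer can correct.

Have one person prepare these conditions from each donor, at one DC per T cell:

- Leave control DCs unstimulated.
- Prime for 3 h, then co-culture with or without 20 ng/ml active TGF-β1.
- Prime for 48 h, then co-culture with or without 5 µg/ml antibody blocking TGF-β receptor II.

Restimulate after five days and compare the IFN-γ+ percentage within the IL-17+ gate, alongside total IL-17+ cells. TGF-β1 should make your condition resemble hers, and blockade should push hers toward yours. This mechanism has been examined in few donors, so verify with reporter cells that TGF-β activity differs when the T cells are added. Each of you should state your priming interval when describing the response.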